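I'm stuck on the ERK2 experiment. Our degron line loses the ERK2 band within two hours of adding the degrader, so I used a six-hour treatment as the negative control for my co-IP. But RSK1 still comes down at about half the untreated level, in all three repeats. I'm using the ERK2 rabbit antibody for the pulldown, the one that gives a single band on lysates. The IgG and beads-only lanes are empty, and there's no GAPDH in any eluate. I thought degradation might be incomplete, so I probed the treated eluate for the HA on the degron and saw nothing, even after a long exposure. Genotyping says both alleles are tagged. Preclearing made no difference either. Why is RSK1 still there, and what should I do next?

My best bet is that your antibody also pulls down ERK1, which binds RSK1, is untouched by the degrader and carries no HA. The two kinases are about 85% identical, and a single band on a denaturing blot doesn't establish specificity in an IP.

Probe your treated and untreated eluates with an ERK1-specific or pan-ERK antibody. Use a mouse primary or a conformation-specific secondary, since rabbit heavy chain runs just above ERK1 at 44 kDa.

- If ERK1 is there, switch to anti-HA beads. Knocking down ERK1 should remove the residual RSK1 if you want proof.
- If neither ERK is there, the antibody may bind RSK1 directly or through another protein. Anti-HA solves this too, and mass spectrometry of the treated eluate could identify the target.
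- If you find ERK2 at its untagged size of 42 kDa, a small pool has lost the tag and escaped degradation. This is least likely given your lysate blots, but would call for another clone or tagging the other end.

I'd set up the HA pulldown now with untreated, six-hour treated and untagged parental cells, checking that RSK1 inputs are equal. RSK1 should come down only from the untreated tagged cells. If HA captures poorly, try an ERK2 antibody against a different epitope and check its eluate for ERK1.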